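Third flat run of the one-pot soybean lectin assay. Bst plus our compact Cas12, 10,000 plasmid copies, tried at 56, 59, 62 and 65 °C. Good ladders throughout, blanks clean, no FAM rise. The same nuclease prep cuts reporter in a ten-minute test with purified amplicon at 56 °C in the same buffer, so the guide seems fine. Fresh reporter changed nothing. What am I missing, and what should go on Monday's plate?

My best bet is that your whole gradient is too hot for the nuclease. Your ten-minute test supplies target immediately, whereas LAMP may need 15 to 30 minutes, by which time the enzyme may be dead. Each activated nuclease cuts many reporters, so you can afford weaker amplification at a lower temperature. Next likeliest is inhibition by the full mix, from primers, Bst or magnesium being tied up by dNTPs and pyrophosphate. Third, if your purified amplicon was a PCR product, the LAMP product may lack the guide site, so check that the site and PAM lie within the F2 to B2 span.

On Monday, run the complete mix at 42 to 54 °C in 2 °C steps for an hour, with matched blanks, since the optimum depends on your enzymes and primers. Judge by FAM over the blank, even if the ladder disappears. Also run these in duplicate at 56 °C:

- Preheat the complex without target for 0, 10, 20 and 40 minutes, then add purified amplicon and reporter. Declining activity confirms instability.
- Spike purified amplicon into the complete mix at time zero, with and without primers, Bst or both. Titrate down whichever inhibits. Failure throughout implicates dNTPs.
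- Add fresh complex and reporter to finished LAMP product, neat, diluted 1:10, and neat with 2 to 4 mM extra magnesium. Rescue indicates inhibition or magnesium depletion, while three flat results point to the product.
- Include your usual positive and no-template controls.

If cooling works, retest the best temperatures with a template dilution series and non-soy DNA, since cooler LAMP may misprime. Otherwise, try loop primers at those lower temperatures, or keep the nuclease in an unheated cap and spin it down afterwards. Failing that, move to AapCas12b with a matching guide.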